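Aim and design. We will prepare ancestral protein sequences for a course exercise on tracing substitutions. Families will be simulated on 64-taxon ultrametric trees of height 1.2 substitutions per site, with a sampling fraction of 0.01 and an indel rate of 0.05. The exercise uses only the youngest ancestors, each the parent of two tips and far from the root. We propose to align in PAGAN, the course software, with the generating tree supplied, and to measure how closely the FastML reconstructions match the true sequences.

Rationale. In divergent, indel-rich, star-like simulations such as these, the effect of giving PAGAN the true tree depends on the depth of the target. Ancestors near the root become less accurate, as they do with Clustal Omega, while almost all other ancestors improve. A project aimed at the deepest nodes would therefore use MAFFT L-INS-i or E-INS-i, or withhold the tree from PAGAN.

Every target in this exercise lies far from the root, in the part of the phylogeny where supplying the tree helps. Withholding it would give up accuracy at the nodes we need in order to protect nodes we will never use. The proposed setup is appropriate.

Procedure.

1. We will simulate each family and save its tip sequences, generating tree and true ancestral sequences.
2. We will identify each target by its two descendant tips, so that it can be located in the output of each program.
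3. We will align all 64 tip sequences in PAGAN, supplying the generating tree as the guide tree.
4. We will pass the unedited alignment to FastML with the generating tree, its branch lengths and the substitution model used in the simulation.
5. We will run marginal reconstruction with maximum-likelihood indels and a nongap probability cut-off of 0.50.
6. We will extract each target and compare it with its true sequence, counting wrong residues, missing residues and spurious residues.
7. We will summarize the proportion of correct positions for each target and across families.

Decision. Each family will be aligned once, in PAGAN with the true tree supplied, and the young ancestors from that alignment will go into the course exercise.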